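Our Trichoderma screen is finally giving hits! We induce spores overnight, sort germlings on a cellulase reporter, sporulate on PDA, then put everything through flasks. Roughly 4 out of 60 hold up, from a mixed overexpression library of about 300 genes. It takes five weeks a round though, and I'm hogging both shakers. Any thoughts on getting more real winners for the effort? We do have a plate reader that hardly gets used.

I'd put a deep-well screen between the sort and the flasks, so that only the best candidates take up shaker space.

1. Grow isolates in 24-deep-well plates with 2 to 3 mL of your flask medium, breathable seals and humidity. Match spore inocula roughly and include several parent wells per plate.
2. Assay supernatants on the plate reader after four or five days, using pNP-lactoside or MU-lactoside, or CMC with DNS. Dilute into the linear range.
3. Validate this first with your four winners, some failures and the parent. If the winners stand out, screen 100 to 200 isolates per round and send the top ten to flasks. If not, try lactose as a soluble inducer and a different harvest day.
4. Identify inserts by PCR and sequencing before the flask stage, so you don't keep retesting the same gene. Start with your existing winners, and confirm those genes by retransformation.
5. Gate on reporter signal relative to size, because overnight germlings vary greatly and big ones look bright. Sorting the pool twice should also help, at the cost of another sporulation.
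6. If your winners are mostly transcription factors, pilot a later sort. Germlings can miss glycosylation, degradation and metabolism genes, probably because these only matter under heavy secretion. Induce mycelium on 2% cellulose for about 72 hours, make protoplasts (even surface reporters can stay usable), and sort those brighter than identically treated parent into medium with 1 M sorbitol. Collect threefold extra for losses. A better hit rate isn't assured, so compare with random picks.

With only 300 genes, you could also sequence inserts from the sorted and unsorted pools, then test the most enriched genes directly. That is the better route if the same hits keep recurring, and may spare you further germling rounds altogether.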